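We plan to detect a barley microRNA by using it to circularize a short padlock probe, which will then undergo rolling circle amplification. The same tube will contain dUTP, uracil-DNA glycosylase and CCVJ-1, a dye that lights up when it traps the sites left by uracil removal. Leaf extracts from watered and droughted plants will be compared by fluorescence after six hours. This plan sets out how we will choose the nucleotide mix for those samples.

The dUTP fraction will be selected on six-hour fluorescence. A quick optimization could mislead us: when M13mp18 is amplified with this chemistry, higher fractions lead for roughly 100 minutes, but fractions below 2% are brighter in extended runs. Small circles may or may not behave that way, so we will test our probe directly.

Equal amounts of circularized probe will receive 0, 1, 10 or 100% dUTP, with dUTP plus dTTP held constant. All reactions will be followed for the whole six hours. Labeling will count as successful only where fluorescence clearly exceeds the no-dUTP control.

We will also multiply each fraction by the combined nucleotide concentration to estimate the maximum supply of uracil sites, and compare that with the dye. For example, a fully consumed 1 mM pool outstrips 50 µM dye above 5% dUTP.

The mixes will be ranked at 60 minutes and at six hours. If the orders agree, we will keep the early leader. If they differ, we will abandon short pilots and run all leaf extracts with the six-hour leader.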